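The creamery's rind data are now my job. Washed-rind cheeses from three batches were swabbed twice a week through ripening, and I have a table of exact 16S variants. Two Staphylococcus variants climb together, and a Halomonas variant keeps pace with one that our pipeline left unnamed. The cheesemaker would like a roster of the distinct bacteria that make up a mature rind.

A bacterial genome usually carries several 16S copies, which may differ, though generally by about 1% or less. Whole genomes can therefore show me which variants can share a cell. Ripening curves cannot, because unrelated bacteria may keep a fixed ratio as the rind loses acidity, and shifting strain mixtures can move the ratio of real copies.

After confirming each correlation within batches, in reads and in proportions, I will classify all four sequences against a curated reference and measure identity within pairs. Next I will search both partners against genomes of both taxa and their neighbors, saving the best full-length matches per genome.

Tight tracking plus exact hits at separate loci of one genome earns a single roster entry, even with some drift. Close hits to different taxa, with cross-matches far worse than their copies' own divergence, earn two. Similar variants with no common genome get listed both ways, as assemblies can lose copies.

Rind strains may be thinly sequenced, so my merges are provisional. I will compare read and copy ratios, look for swabs where either partner thrives alone, and sequence isolates if it matters.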